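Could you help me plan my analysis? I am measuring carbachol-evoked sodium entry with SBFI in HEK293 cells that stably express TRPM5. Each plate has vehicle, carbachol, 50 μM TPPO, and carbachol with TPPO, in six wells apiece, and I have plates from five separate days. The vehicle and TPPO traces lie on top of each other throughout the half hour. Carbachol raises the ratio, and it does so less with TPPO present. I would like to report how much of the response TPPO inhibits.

Your TPPO-only trace follows vehicle for the whole recording, which means you can calculate inhibition in the ordinary way.

I look there first because a blocker that moves the signal itself can hide or mimic inhibition. In HGT-1 cells, 500 μM TPPO lifts SBFI readings about as far as 3 mM caffeine, and adding both roughly doubles the rise, although that caffeine response largely depends on TRPM5. With nicotine shifting baseline too, and 9-phenanthrol overlapping the dye's spectrum, knockdown has to be the primary test there. At your dose, in your cells, there is no such shift, so go ahead.

1. Average the 30-minute ratios for each condition within each day.
2. Subtract vehicle from carbachol to get the uninhibited response.
3. Subtract TPPO alone from the combination to get the remaining response.
4. Calculate percent inhibition as 100 × (1 − remaining/uninhibited).
5. Report the mean and confidence interval across the five days.

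State the TPPO concentration and show all four traces. You need no additional experiment to report this number.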